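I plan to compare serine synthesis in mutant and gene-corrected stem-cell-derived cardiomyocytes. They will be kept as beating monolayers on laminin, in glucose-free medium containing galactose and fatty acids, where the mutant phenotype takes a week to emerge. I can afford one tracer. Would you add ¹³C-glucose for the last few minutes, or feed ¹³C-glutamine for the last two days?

Best answer: Compare how long your phenotype takes to form with how long the measurement needs. When the first is much longer, a nutrient that would change the cells eventually may report on them before it does so. Staying with a familiar nutrient can cost you the signal if little of it travels to the pathway.

In galactose-grown cell lines, glutamine barely labels the serine precursor 3-phosphoglycerate (3-PG), while minutes of glucose label it well without hiding an established block. I suspect that two days of glutamine would likewise leave your genotypes hard to distinguish, though cardiomyocytes need their own check.

Buy [U-¹³C₆]glucose, since the tracer doesn't have to match the growth sugar. After the week, spike a small volume into the medium already on the cells, piloting for the lowest effective dose. Quench triplicates at 10 and 30 minutes. Look for strong, similar 3-PG labeling before comparing M+3 phosphoserine and serine. Because glucose might reverse your particular defect quickly, also measure unpulsed wells: a pre-existing block should show as accumulated 3-PG with depleted phosphoserine and serine.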